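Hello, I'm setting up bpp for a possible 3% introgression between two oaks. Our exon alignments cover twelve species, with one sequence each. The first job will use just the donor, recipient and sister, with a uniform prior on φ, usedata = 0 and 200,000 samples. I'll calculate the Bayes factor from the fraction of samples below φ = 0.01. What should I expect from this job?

You're keeping one subset out of many, and an estimate can be far steadier within a subset than between them. Vaccine researchers see this when separate rabbit cohorts give different antibody potencies for an identical vaccine. In bpp, with single sequences, support for a few percent of introgression can hinge on which species and other gene-flow events are included.

That requires the sequences to influence the estimate, and usedata = 0 switches their likelihood off. This job samples the prior, which for φ is the same uniform distribution whichever oaks you choose. Go ahead with the three. Expect a flat histogram with a mean near 0.5, about 1% of samples below 0.01, and therefore a Bayes factor close to 1.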